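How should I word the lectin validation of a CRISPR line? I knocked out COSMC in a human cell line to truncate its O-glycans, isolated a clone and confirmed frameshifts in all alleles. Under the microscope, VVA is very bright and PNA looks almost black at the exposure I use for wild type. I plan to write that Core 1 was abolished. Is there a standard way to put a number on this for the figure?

Start by comparing your clone with a C1GALT1 knockout of the same line, at settings sensitive enough to show weak PNA binding. That control lacks the Core 1 synthase itself, so it defines background. Your clone may sit above it, because COSMC2, formerly regarded as a pseudogene, appears to be an inefficient substitute chaperone for the synthase. Even perfect COSMC editing can therefore leave real Core 1.

1. Treat wild type and both knockouts with neuraminidase to uncover sialylated Core 1, then stain with PNA and VVA. Bright VVA demonstrates truncation without showing that it is complete.
2. Include no-lectin and competing-sugar samples. Competition establishes carbohydrate dependence, but only the synthase knockout reveals binding unrelated to Core 1.
3. Use flow cytometry or a longer exposure matched across samples. Your current exposure could make a real signal look black.
4. From unsaturated measurements, calculate (COSMC knockout − background) / (wild type − background). Report this as relative PNA binding, since it is not the fraction of glycans extended.
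5. Look at individual cells. A few with wild-type brightness suggest a mixed population, whereas a dim signal throughout fits compensation or cross-reactivity.
6. To test the cause, knock out COSMC2 in your clone, with guides and genotyping primers that distinguish it from COSMC. Disappearance of the signal implicates COSMC2. As a further check, expressing COSMC2 in PNA-negative, COSMC-deficient cells should bring back some staining.

The case for COSMC2 rests on lectin staining in few cell lines, so do not assume that it holds for every cell type or species. It should not apply where COSMC2 is unexpressed. Finding how much Core 1 remains, and on which proteins, requires mass spectrometry.

If you cannot run the controls, replace "abolished" with "strongly reduced" and note that faint staining may reflect COSMC2-supported synthesis. If you need Core 1 absent, disrupt C1GALT1 or both chaperone genes and verify the outcome.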